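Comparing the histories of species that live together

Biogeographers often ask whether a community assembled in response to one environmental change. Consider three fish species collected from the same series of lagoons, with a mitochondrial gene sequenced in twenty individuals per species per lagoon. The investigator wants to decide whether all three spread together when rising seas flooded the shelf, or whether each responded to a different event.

A test of synchrony requires knowing which event each date represents. Fishes that all expanded twice may seem unsynchronized if the younger mismatch peak dominates in one species and the older in another. The single spatial expansion model conceals this, since τ can settle on either peak without the fit being rejected.

For each species, superimpose fitted and observed distributions in every polymorphic lagoon sample. Then pool lagoons lacking major barriers between them. Because subdivision itself generates peaks, those in the pool should also occur within lagoons.

Where one nonzero peak consistently fits, retain τ and its bootstrap interval. Where two recur, generate 1,000 spatial coalescent datasets under each of the single and double expansion scenarios, using the actual sample sizes. Compare observations with the means and 95% envelopes, and ask whether individual replicates vary as lagoons do.

Only then compare species, peak by peak. Age equals mode × g/(2μL), where g is years per generation, μ is mutations per base per generation, and L is sequence length. Carry each species' rate uncertainty through the comparison. Two-event dating has had little validation, so examine haplotype geography and nuclear markers for alternative explanations.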